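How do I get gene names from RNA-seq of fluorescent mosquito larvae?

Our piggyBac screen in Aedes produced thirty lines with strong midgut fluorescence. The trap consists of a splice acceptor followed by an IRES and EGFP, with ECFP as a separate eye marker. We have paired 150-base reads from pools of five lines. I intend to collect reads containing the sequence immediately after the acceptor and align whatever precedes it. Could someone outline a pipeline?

Best answer: The IRES between your acceptor and EGFP is what catches my eye, because it puts your search string far from the only part that fluorescence guarantees. If splicing uses a cryptic acceptor close to EGFP, your string leaves with the intron, along with the IRES. The larvae may be bright while your search returns nothing, or a few minor transcripts that falsely reassure you. Acceptor prediction scores cannot settle this, so work outward from the reporter.

1. Take the first bases of the EGFP coding sequence, using enough to have no match in your genome. Start at about 14 and lengthen as needed.
2. Search both read files for that string and its reverse complement.
3. Require the mate to match EGFP. ECFP is nearly identical, so use the positions that distinguish them and set aside ambiguous pairs.
4. Orient each hit and compare it with the cassette, moving upstream from the start codon. The point where agreement ends is your candidate junction.
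5. Trim all cassette bases and align the rest to the genome. Allow for unannotated untranslated exons, which can lie tens of kilobases before a coding region.
6. Check that the junction follows an AG in the cassette and coincides with a host splice donor.
7. Run genomic flanking PCR on individual lines. Each insertion should sit downstream of its donor and face the direction of transcription.
8. Plot coverage along the cassette and see whether independent lines share an acceptor. Do not treat the IRES-to-EGFP read ratio as a splicing frequency, since length and RNA structure affect the counts. Junction reads carry more weight.

If the IRES is missing, translation may depend on the host reading frame. How widely this bypass occurs is unknown, but the pipeline will also recover normal splicing, provided you extend through overlapping reads where the cassette match continues.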